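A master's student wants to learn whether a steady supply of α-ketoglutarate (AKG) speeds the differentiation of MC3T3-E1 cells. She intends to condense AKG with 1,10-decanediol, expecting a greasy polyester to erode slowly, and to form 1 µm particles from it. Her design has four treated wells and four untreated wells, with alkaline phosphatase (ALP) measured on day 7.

**1. Would low ALP show that AKG is ineffective?**

No. Decanediol particles can sharply reduce ALP in these cells, yet AKG particles built with 1,8-octanediol increase it. Her design cannot separate AKG from the material delivering it. Whether the loss comes from liberated diol, intact particles or leftovers from synthesis remains open.

**2. How should she redesign the experiment?**

She should make octanediol particles her main treatment. If she still wants decanediol, she should run both at equal particle size, using 20, 60 and 120 µg/mL, and record viability and ALP per cell on day 7. She also needs untreated wells, PLGA particles and free diol equal to what total hydrolysis would yield. Mineralization and macrophage cytokines then confirm any promising candidate.

**3. When may slow erosion settle the choice?**

It may do so once the candidate matches octanediol for viability and function. Harm from the particles alone calls for repurification and another test. If harm survives that cleanup, or also appears with free decanediol, she should use octanediol.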